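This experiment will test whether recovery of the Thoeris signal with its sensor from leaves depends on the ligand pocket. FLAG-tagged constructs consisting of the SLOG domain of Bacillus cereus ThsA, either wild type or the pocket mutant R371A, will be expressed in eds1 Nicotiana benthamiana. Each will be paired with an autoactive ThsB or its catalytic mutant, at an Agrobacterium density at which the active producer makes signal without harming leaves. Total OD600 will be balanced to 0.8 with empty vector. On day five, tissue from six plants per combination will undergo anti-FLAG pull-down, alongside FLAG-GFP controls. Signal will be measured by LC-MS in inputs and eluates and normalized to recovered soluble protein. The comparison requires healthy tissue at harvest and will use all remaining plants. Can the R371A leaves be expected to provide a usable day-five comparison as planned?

The R371A leaves are the ones likely to contain the most free signal. A wild-type SLOG domain can bind the product of ThsB and may sequester some of it, whereas a defective pocket would leave it unbound. If leaf health depended on that buffering, the mutant combination could collapse before harvest, and poor recovery from dying tissue would masquerade as poor binding. The eds1 background would not be sufficient protection, since it blocks the usual plant TIR signaling route without excluding other toxicity from the signal or from NAD consumption.

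The chosen inoculum answers this concern, however. The active producer is being delivered at a density at which it makes signal without harming leaves, so health does not depend on a functioning sensor. Even complete loss of binding should only return the tissue to that tolerated condition. Balancing with empty vector holds the total bacterial load constant, and an OD600 of 0.8 with a five-day harvest is within ordinary practice for this plant.

Could the sensor itself add toxicity? Full-length ThsA responds to the signal by depleting NAD, but that activity belongs to its SIR2 domain, which these constructs lack. Neither version of the isolated SLOG domain has that means of damaging the leaf, and a pocket substitution would not supply it.

The substitution might lower folding efficiency or accumulation, which would reduce the signal pulled down regardless of affinity. Normalizing to recovered soluble protein handles a moderate difference in abundance and would expose a severe one. Input measurements will show whether signal was available in both combinations, while FLAG-GFP and catalytically inactive ThsB define nonspecific carryover and background. Some risk of an unstable mutant remains, but nothing given makes it likely, and a pilot would consume plants needed for replication.

The R371A leaves can reasonably be expected to be healthy and usable on day five. Confidence is good for tissue condition and somewhat lower for equal protein yield, which the design does not require. The experiment should proceed as written.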